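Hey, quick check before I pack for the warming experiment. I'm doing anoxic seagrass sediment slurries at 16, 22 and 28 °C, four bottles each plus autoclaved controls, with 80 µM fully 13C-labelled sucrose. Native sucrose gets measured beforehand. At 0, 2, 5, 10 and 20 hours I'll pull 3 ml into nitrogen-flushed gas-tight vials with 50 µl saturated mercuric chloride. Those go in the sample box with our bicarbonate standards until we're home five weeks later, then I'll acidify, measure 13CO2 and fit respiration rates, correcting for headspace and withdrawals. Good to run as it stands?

The incubation design covers the obvious difficulties. Measuring native sucrose allows for isotope dilution, the early time points help capture rapid consumption, and headspace and withdrawals are accounted for. Gas-tight vials should retain carbon dioxide for five weeks. The remaining assumption is that metabolism stops when each sample enters its vial.

Adding 50 µl of saturated mercuric chloride to 3 ml gives roughly 4 mM mercury, which is ample for seawater. These samples, however, contain anoxic seagrass sediment. Dissolved sulfide and iron sulfides convert mercury to extremely insoluble mercuric sulfide, and organic matter binds more. Depending on slurry density, that capacity could match or exceed the dose, leaving cells on particles alive. They would then have five weeks to consume labelled sucrose in an experiment meant to resolve hours.

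Early samples hold the most unused sucrose and could gain the most labelled carbon dioxide, flattening the curves and blurring temperature differences. Autoclaved controls would not reveal this because their cells are already dead, and bicarbonate standards would only test storage and measurement. Elevated live time-zero samples would reveal it, but too late to recover the rates. Failure is not certain without knowing the sulfide content, though the risk is substantial and the loss would be irreversible.

The stopping step should therefore change before packing. Pass each sample immediately through a 0.2 µm syringe filter, with a coarse prefilter and no air exposure, into the mercury-containing vial, recording the volume delivered. This removes the cells and the solid sulfides together. Also spike a few filtered, preserved samples of unlabelled live slurry with labelled sucrose and store them alongside the rest, to verify that no labelled carbon dioxide forms. With those changes, the experiment should be good to run.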